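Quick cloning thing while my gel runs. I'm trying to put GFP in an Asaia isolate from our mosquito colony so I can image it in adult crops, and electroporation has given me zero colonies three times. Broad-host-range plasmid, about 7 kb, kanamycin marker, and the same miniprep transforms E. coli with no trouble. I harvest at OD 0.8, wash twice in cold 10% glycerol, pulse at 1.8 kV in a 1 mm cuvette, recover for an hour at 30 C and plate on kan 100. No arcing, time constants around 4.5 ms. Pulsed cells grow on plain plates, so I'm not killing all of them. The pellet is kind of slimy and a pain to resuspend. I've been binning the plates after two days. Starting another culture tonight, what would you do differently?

I'd give them longer at both ends: recover for about four hours, shaking at 30 C, and keep the plates for five days. Asaia transformants can be slow, so you may have been binning them. Add 1 mL of glycerol and yeast extract medium straight after the pulse, then plate everything, split between kan 50 and kan 100, with no-DNA controls on both.

The slime is my next suspect, since polysaccharide hinders DNA entry. Harvest earlier, around OD 0.4 to 0.5, wash twice in a full culture volume of cold 1 mM HEPES at pH 7 and once in 10% glycerol, and remove the loose slimy layer each time. Concentrate about a hundredfold and use 200 to 500 ng of plasmid per 50 µL. Your pulse settings are fine. Start a few dilutions tonight so one is at the right density tomorrow.

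If that still gives nothing, try plasmid from a dam/dcm-negative E. coli in case restriction is the barrier, or mate it in from a DAP-dependent donor such as WM3064 if it has an oriT. Check the replicon too, as pBBR1 plasmids are known to work in Asaia. Screen colonies for GFP before picking, because longer incubation also lets spontaneous resistant ones through.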